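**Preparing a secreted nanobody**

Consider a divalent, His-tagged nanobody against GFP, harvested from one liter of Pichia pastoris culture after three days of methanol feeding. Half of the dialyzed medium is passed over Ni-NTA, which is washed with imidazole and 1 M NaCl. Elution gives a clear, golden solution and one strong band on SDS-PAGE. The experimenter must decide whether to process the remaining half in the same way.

The golden color calls for an extra wash. It comes from a culture pigment that clings to the nanobody through salt and imidazole and goes unreported by protein stains. After the imidazole wash, pass 20 column volumes of buffer containing 1% lauryldimethylamine N-oxide (LDAO) over the resin, followed by 30 volumes without detergent, and then elute. Triton X-100 is an ineffective substitute. Expect little protein loss and no detectable absorbance from 350 to 500 nm. Because experience covers only a few related nanobodies, confirm yield and binding on a small portion first.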